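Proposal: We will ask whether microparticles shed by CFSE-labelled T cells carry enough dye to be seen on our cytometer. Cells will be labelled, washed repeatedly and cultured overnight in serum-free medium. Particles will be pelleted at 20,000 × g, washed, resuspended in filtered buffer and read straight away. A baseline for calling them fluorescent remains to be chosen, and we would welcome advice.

Review: Leftover free dye is the obvious objection, but washing both the cells and the particles addresses it.

Calling dim particles positive against a baseline does resemble a risky kind of experiment. When fluorescence stands for some other molecule, a probe lodged in the wrong place gets counted as that molecule. Antibodies can do this on microparticles, exceeding an isotype or unstained sample although their antigen is missing.

That error requires a binding probe with a target to be wrong about. No antibody enters this protocol, and the dye is itself the thing sought. What must be allowed for is the particles' own fluorescence and the instrument's noise, which an ordinary unstained sample measures. Leave half of the culture unlabelled, process it alongside the rest, and set the threshold on its particles at the same instrument settings.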